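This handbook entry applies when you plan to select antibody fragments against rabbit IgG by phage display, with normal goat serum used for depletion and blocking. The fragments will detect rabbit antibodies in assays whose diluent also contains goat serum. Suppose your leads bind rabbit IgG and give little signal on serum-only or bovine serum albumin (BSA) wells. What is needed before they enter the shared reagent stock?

1. Obtain purified, native goat IgG, because it is the target's closest relative in the diluent. Depletion may leave binders to it. The precedent comes from milk-panned lysozyme binders on an oligomer-prone scaffold, which can bind immobilised, calcium-depleted α-lactalbumin about as strongly as their target. Treat that as a risk for antibody fragments.

2. Measure every lead against rabbit IgG, goat IgG and BSA together, and compare affinities. This step matters most, because BSA misses family cross-reactions and quiet serum wells are not known to exclude them. For micromolar binders, use 0.078–10 µM in surface plasmon resonance.

3. Include the unselected parent fragment at up to 10 µM to reveal inherited binding.

4. Check recognition in solution, where the fragment will meet goat IgG. Mix subsaturating fragment with buffer, rabbit IgG, BSA or goat IgG titrated to about 100 µM, then transfer to rabbit IgG wells with immunoglobulin-free blocker. Signal loss with rabbit IgG alone supports selectivity.

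5. Stock only clones that discriminate adequately at the diluent's goat IgG concentration. If none qualifies, try a new blocker and counter-selection on goat IgG, then retest.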